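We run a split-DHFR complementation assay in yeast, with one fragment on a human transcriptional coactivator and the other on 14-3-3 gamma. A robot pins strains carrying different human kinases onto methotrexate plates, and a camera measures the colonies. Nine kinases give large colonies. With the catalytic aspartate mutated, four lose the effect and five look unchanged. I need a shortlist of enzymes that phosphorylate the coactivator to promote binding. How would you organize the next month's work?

Keep the five unchanged hits in the plan. Colony size levels off once cells have enough reconstituted DHFR. A kinase that physically links your two fusions may supply that much without catalysis, even if it also phosphorylates the coactivator. Shortlisting only the other four could therefore cost you a real regulator.

1. Repin all nine with their dead mutants and with controls lacking 14-3-3. Remove hits that fail to repeat or do not need the prey. Where the mutant grows, enter "activity not required in yeast; phosphorylation undetermined".

2. Co-immunoprecipitate both forms of each kinase with 14-3-3. Association supports a physical link but leaves phosphorylation open.

3. Put most of your effort into mammalian cells. For every survivor, transfect the coactivator with active kinase, dead kinase or empty vector, in replicate and at comparable expression. Immunoprecipitate it and calculate phosphoprotein stain signal divided by total protein signal. No site information is needed.

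4. Incubate equivalent lysates with immobilized recombinant 14-3-3, and calculate bound coactivator divided by input.

5. Shortlist a kinase when its active form lifts both values above the dead and vector controls, beyond replicate scatter. Colony size has no veto. Score the rest as "not detected", since one new phosphate can be lost among many existing ones.

6. Titrate active and dead versions in a transcriptional reporter assay. Begin with candidates that needed activity in yeast and did not bind 14-3-3, as they are simplest to interpret.

There is too little evidence to predict how many of your five will pass, and the other four may not all pass either. Because everything is overexpressed, the result is a candidate list. You will need a non-phosphorylatable coactivator to assign the site, purified proteins to show direct action, and perturbation of the endogenous kinase to show physiological relevance.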